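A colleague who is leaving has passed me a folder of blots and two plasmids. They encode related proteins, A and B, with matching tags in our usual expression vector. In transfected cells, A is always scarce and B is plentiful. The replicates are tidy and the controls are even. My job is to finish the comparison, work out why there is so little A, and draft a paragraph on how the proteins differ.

What do these blots actually establish? They show that A is scarce when made from this vector. I am tempted to let the vector drop out of the comparison, but that only works if it scales both proteins by the same factor. It could be limiting A severely and B hardly at all, and tidy replicates would just repeat the imbalance. In another backbone the two might be level.

So my first task is cloning, ahead of any work on mechanism. I'll align our vectors from promoter to start codon and pick one with a different 5′ untranslated region. A different catalog name isn't enough. Both A and B go in, with the tags and Kozak sequences they have now.

Next I'll make at least two preps of each of the four plasmids and transfect them side by side. A lysate dilution series will tell me whether I can measure A above background and B below saturation.

Then I'll divide each tag signal by its loading signal and work out R = A/B for each vector, over several independent experiments. Should R differ between vectors, my paragraph will say so. Should it come close to one, I won't describe A as a naturally poor expresser. Should A stay low in both, something intrinsic is more believable, though unproven, and I'll examine its mRNA and turnover.

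If we go on to function, I'll match the measured amounts of A and B, using separate vectors if necessary. I'll subtract the control cell background and check specificity with a catalytically dead version that accumulates normally.

The effect is thinly documented and its cause hasn't been isolated, so even a rescue wouldn't prove that the untranslated region was responsible. For now, my draft will name the vector and cells and say that A's lower level does not establish an intrinsic difference.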